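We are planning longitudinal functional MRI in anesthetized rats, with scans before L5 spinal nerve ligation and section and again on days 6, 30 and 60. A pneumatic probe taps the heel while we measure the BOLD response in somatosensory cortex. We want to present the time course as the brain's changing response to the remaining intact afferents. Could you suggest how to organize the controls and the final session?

Build the final session around a second cut of L5. The scanner registers heel input whichever root delivers it, and L5 can grow past a firmly tied ligature. Sciatic conduction can resume in two weeks, with paw contact following at three to four.

Divide the lesion-to-heel distance by 4 mm/day to estimate earliest arrival. A 100 mm path gives about 25 days, though connection can appear a few days sooner. Day 6 should be safe, but days 30 and 60 may include restored L5 input.

On day 60, scan first. Then expose the ligature under a dissecting microscope and examine its ventral surface, where a bridge can be inconspicuous until it loses its early translucency. Free the stump, divide it and all new growth at the original site, and rescan under matched anesthesia. Afterward, sample filaments from most of the L5 dorsal root to verify that sciatic stimulation no longer activates them.

You can assign the remaining evoked signal to spared afferents. Interpret any drop cautiously, because removing spontaneous L5 activity may also alter central excitability. Day 30 needs its own terminal group, or a statement that both pathways may contribute.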